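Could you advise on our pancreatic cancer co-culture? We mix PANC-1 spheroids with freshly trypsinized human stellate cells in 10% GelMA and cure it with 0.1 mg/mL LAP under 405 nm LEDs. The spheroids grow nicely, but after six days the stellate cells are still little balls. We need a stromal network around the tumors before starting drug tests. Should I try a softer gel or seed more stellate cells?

Softening the gel or adding cells is the customary response, but neither removes the likeliest problem, which is injury during curing. Stellate cells can tolerate LAP or light separately yet die from a modest dose of both, presumably because of radicals. Tumor spheroids can grow after the same exposure, so they offer false reassurance.

Stain an existing gel for live and dead cells today. Then rebuild with one change: just before harvesting the stellate cells, keep them in medium with 5 mM neutralized N-acetylcysteine for two hours at 37 °C. Rinse three times with PBS, trypsinize, pellet and resuspend at one million per mL in your usual mixture. This loads the cells with protection while leaving the gel free to set. The spheroids need no pretreatment.

Cure without delay, starting at 5.5 mW/cm² for 120 seconds, and feed with normal medium. Cast some gels with untreated stellate cells alongside, and stain both sets after a week. You will still lose some cells, but the pretreated ones should branch and join up. Revisit stiffness if they are alive and remain round.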